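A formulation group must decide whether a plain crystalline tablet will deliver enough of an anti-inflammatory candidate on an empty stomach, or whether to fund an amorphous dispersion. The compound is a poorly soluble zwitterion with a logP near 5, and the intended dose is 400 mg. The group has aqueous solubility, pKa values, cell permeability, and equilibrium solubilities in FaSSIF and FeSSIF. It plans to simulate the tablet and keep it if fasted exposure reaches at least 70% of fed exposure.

When undissolved drug remains in the intestine, absorption rises with solubility. When permeability becomes limiting, as it may after food, solubility matters much less. A solubility error can therefore alter fasted exposure alone and carry the ratio across the 70% threshold.

Now consider where the simulated solubility comes from. At saturation, water holds neutral drug at S0 and ionized drug at Si. Micelles hold a further S0·Kn·B/W and Si·Ki·B/W, where Kn and Ki are partition coefficients, B is bile salt molarity, and W is 55.6 M. Their sum is:

S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W)

Any effect of micelle composition is hidden inside the coefficients. Fitting FaSSIF and FeSSIF therefore assumes that intestinal fatty acids make no difference. Yet oleic acid can remove about half of a lipophilic zwitterion's fasted solubility, so an inadequate tablet could pass. Pooling different media cannot help, because the equation returns one solubility for each pH and B. The procedure follows from this.

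1. Prepare taurocholate and phosphatidylcholine at 3 and 0.75 mM for fasted medium, and 15 and 3.75 mM for fed. Prepare matching media with oleic acid and cholesterol at 0.53 and 0.027 mg/mL, and 6.5 and 0.72 mg/mL, respectively. Evaporate the combined ethanolic stocks and take up in phosphate, or acetate at pH 5.

2. Determine solubility at pH 6.5 in the fasted media and at pH 5, 6.5 and 7 in the fed media, where the shift can change sign. Allow for fivefold changes and record final pH.

3. Fit one coefficient set per pair, from fasted pH 6.5 and fed pH 5. Check the fasted residual, then the unused points.

4. Calculate the exposure ratio with each set, giving provisional preference to the supplemented one.

If only the standard set passes, the tablet has not been shown adequate. This behaviour is documented for just one compound, so present both ratios and check fasted clinical exposure when it becomes available.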